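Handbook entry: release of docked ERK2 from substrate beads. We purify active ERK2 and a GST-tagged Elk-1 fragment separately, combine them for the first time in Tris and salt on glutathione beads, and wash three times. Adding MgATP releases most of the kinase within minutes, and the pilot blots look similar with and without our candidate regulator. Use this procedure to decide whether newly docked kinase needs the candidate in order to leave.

Run an ordinary release time course on the washed beads.

Washing can mislead when a complex is isolated partway through phosphorylation. That kinase may hold ADP whose slow departure is controlled by a regulator. Washing out the ADP lets ATP bypass the controlled step, so such beads need preloading with ADP and Mg²⁺. Our proteins first met without ATP, however. The complex has transferred no phosphate and had no product ADP to lose, so it is already in the state we want to study.

1. Exchange the beads into 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl₂. The kinase needs magnesium to use ATP.
2. Divide one batch into four equal portions, so that every reaction starts with the same loading.
3. Add buffer, 100 µM ATP, candidate, or ATP plus candidate. Buffer measures spontaneous dissociation, while the candidate alone reveals direct displacement.
4. Hold all tubes at 16 °C and sample from zero to 15 minutes, separating the beads promptly. Include early samples, because a late endpoint can hide different rates.
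5. Divide retained ERK2 by bead-bound Elk-1, then by that ratio at time zero. This corrects for uneven bead recovery.
6. Fit the retained fraction to F(t) = P + (1 − P)exp(−kt). This separates the release rate constant, k, from the resistant fraction, P.
7. Repeat with independent preparations and compare both parameters, since one blot cannot exclude a modest effect.

If ATP gives the same curve with and without the candidate, report that newly docked ERK2 does not need it for release under these conditions.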